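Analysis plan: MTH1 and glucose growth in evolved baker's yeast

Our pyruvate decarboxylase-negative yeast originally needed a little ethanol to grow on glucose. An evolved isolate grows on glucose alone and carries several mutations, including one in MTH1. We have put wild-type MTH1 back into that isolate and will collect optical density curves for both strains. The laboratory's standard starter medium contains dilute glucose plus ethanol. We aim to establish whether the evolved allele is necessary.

Starter medium. We will exclude glucose from starters, recovery plates, and stock cultures. The standard medium allows the edited strain to grow, but it can also favor any new mutant that handles glucose better. Those cells would pass through washing and make MTH1 appear irrelevant, an error that curve fitting cannot repair.

Our first candidate is glycerol plus ethanol, because glycerol supplies metabolism upstream of the missing enzyme by a different route. Its suitability here is untested. We will compare it with other glucose-free media and adopt the one giving the least escape while sustaining both strains and preserving the evolved phenotype.

Replication. Eight verified colonies per strain will each found one starter. Wells sharing a starter share its mutants and count as one replicate. After three carbon-free washes, cells will enter glucose medium at OD600 0.01, with permissive wells confirming viability.

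Interpretation. We will plot cultures individually for at least five days. Viable but flat edited cultures beside growing parents will support necessity. Scattered lags will suggest suppressors. Any growth will prompt sequencing of all of MTH1, followed by retesting and genome sequencing if it is unchanged. Only uniform growth without new mutations will indicate dispensability.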